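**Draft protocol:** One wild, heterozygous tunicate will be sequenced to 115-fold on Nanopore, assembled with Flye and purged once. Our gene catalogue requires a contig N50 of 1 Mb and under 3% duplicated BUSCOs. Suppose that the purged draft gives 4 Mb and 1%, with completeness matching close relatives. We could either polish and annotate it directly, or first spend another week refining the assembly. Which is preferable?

**Comments:** A single cleanup of something built from conflicting inputs invites suspicion, because it can miss duplicates and cannot close breaks. In heterozygous tunicates, that is the reason for discarding haplotig reads, rebuilding repeatedly and choosing among the rounds.

That effort pays only when the haplotypes have left enough damage to matter. Your supposed draft already meets both requirements comfortably, with no sign of gene loss, so one purge has sufficed. Take the first option.

1. Keep the once-purged assembly and record its size, N50 and BUSCO scores.
2. Polish it as you normally would.
3. Annotate the polished contigs and compile the catalogue.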